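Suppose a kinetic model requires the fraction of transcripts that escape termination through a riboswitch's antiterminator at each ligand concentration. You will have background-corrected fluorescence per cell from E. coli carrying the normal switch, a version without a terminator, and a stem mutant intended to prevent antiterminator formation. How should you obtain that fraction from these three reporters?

Let a be the fraction forming the antiterminator, r the readthrough of the remainder, and M the no-terminator signal. Assuming equal fluorescence per completed transcript,

F = M[a + (1 − a)r].

A mutant with a = 0 gives the baseline L = Mr, so

a = (F − L)/(M − L).

This requires the mutation to leave r unchanged. Swapping paired bases across the stem seems to guarantee that, but several swaps can impair termination with complementarity intact. They do in the yxjA plasmid reporter, and other terminators need checking for their own limits. An inflated L makes a too small, or even negative.

The baseline should therefore come from the smallest effective change. Make one, two and three cumulative swaps from each end of the shared segment, and seek low expression with and without ligand.

To examine r in a mutant that stays bright, delete the aptamer and upstream antiterminator strand identically from mutant and parent. Confirm against blank and no-terminator controls that the parent is dim. Excess mutant signal beyond replicate scatter establishes leakage without explaining it. Exclude that construct, and take L from the smallest mutant that locks off.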